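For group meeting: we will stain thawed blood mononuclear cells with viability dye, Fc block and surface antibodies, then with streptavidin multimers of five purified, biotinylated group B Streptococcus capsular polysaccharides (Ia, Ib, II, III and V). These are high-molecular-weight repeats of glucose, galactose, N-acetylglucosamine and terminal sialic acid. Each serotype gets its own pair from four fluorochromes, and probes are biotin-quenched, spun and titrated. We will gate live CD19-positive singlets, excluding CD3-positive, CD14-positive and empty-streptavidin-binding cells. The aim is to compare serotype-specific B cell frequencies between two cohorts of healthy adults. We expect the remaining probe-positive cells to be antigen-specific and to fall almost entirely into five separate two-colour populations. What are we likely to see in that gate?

A cell's colours record which probes it has bound, without identifying the receptor responsible. Four fluorochromes give six possible pairs, so five serotypes can be distinguished provided each cell binds only one. A cell binding two serotypes will show three or four colours.

Several sources of background are already covered. The gates remove dead cells, doublets, monocytes and streptavidin binders. Requiring two colours rejects most fluorochrome-specific cells, while quenching and spinning limit probe exchange and aggregates. Empty streptavidin, however, carries no sugar, so it cannot reveal binding to features that the polysaccharides share.

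Those shared features are extensive. All five carry terminal α2,3-linked sialic acid on galactose, and the repeats of Ia and Ib differ essentially in one linkage. Each probe also presents a great many repeats, so a weakly cross-reactive or polyreactive B cell receptor can hold it by avidity. Sialic acid-binding lectins offer a second route that Fc block does not prevent. CD22 prefers α2,6 linkages, making uniform staining of B cells unlikely, but other lectins on a subset remain possible.

The importance of this binding depends on numbers. In healthy adults, cells specific for one serotype are expected to be rare, perhaps one in ten thousand B cells. Broad binding by just one in a thousand would outnumber all five populations combined. Titration may reduce it, but could also lose genuine low-affinity cells.

The gate is therefore likely to contain a substantial, possibly dominant, population with three or four colours, alongside small two-colour populations. Ordinary two-colour plots would count those broad binders under several serotypes, and a cohort difference in them could masquerade as serotype-specific immunity.

Each serotype should be counted as cells positive for its own pair and negative for both other colours, with broad binders reported separately. Before the cohorts are compared, a few samples should be preincubated with unlabelled polysaccharides, to confirm that each two-colour population is blocked by its own serotype and largely spared by the others.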